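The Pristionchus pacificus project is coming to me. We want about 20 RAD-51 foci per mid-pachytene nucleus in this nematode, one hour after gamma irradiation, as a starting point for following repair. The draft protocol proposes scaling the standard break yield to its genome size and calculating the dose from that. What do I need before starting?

The target is in foci, but the calculation predicts breaks. In wild-type C. elegans, mid-pachytene nuclei gain about 0.7 foci per Gy an hour after 10 to 30 Gy, only a third of the predicted break yield. Labs disagree even for that species, so I can't simply borrow the number for Pristionchus. I'll begin with 0, 10 and 30 Gy, stain the groups in parallel, and count about six gonads each. I'll then choose the dose that gives 20 on that curve, adding doses if these don't bracket it.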